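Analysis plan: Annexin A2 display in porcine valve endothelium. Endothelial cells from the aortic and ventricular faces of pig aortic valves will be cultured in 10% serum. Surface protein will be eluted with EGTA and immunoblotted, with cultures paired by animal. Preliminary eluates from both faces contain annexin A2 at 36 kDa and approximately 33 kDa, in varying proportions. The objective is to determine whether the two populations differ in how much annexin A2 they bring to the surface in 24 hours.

**Rationale.** Unequal cleavage could masquerade as unequal display. The smaller form cannot be assigned to plasmin by size, because a chymotrypsin-like activity, probably serum-derived, can be its main source and cuts only about five residues away. Either activity continues when only the other is inhibited. The primary comparison will therefore use cultures in which both are blocked.

**Primary samples.** Monolayers will be stripped in calcium- and magnesium-free Hank's solution containing 10 mM EGTA for 20 minutes at 4°C. Recovery medium will contain chymostatin at 30 µM and α2-antiplasmin at 0.66 µM from time zero. Chymostatin will be added fresh owing to its short life in water. EGTA eluates will be taken at 24 hours.

**Controls.** Parallel wells will receive one inhibitor or none. All four conditions will also be applied to unstripped cells and assessed separately, as stripping makes plasmin's role more apparent. Serum and any supplement will be assayed with a chromogenic chymotrypsin substrate, and low activity will not be treated as negligible.

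**Detection and acceptance.** Blots will resolve 30–36 kDa and use a C-terminal antibody that recognizes the pig protein. Stripped-cell lysate will define full length. We will record each fragment's position, width and intensity, treating a shift or sharpening as a sign of residual proteolysis. Protection will be accepted only if signal under 36 kDa is very faint.

**Outcomes.** The primary outcome is the within-animal ratio of protected 36 kDa signal per cell. Because antiplasmin can increase release of membrane-bound annexin A2, medium will be cleared at 2,000×g for 5 minutes and centrifuged at 17,000×g for 30 minutes. The pellet's signal will be reported alongside.

**Uncertainty.** The approach derives from qualitative work in one endothelial line, and the chymotrypsin-like enzyme has not been identified. The controls will establish whether it transfers to porcine cells and will be repeated for each serum lot.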